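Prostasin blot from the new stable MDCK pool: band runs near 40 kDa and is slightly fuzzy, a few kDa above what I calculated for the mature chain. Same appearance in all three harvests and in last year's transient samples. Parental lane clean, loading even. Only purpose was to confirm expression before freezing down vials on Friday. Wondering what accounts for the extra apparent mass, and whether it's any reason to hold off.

The extra mass is most likely N-glycosylation, and it's no reason to hold off. Prostasin is a glycoprotein that normally runs near 40 kDa, and variable glycan processing explains the fuzziness. Its GPI anchor, also missing from my sequence calculation, can shift the mobility a little too.

With a clean parental lane and the same band in three harvests and last year's transients, I have the confirmation of expression I needed. If I ever want to show the glycan contribution for a figure, I can treat about 20 µg of denatured lysate with PNGase F for an hour at 37 °C, adding NP-40 first so the SDS doesn't inhibit it. The band should drop and sharpen beside a mock digest, though perhaps not to the exact calculated mass, since the anchor stays on.

I'll freeze on Friday as planned, taking the cells at 70 to 80% confluence, while MDCK still trypsinize easily. About 1 to 2 million per vial in complete medium with 10% DMSO will do, cooled slowly to -80 °C and then moved to liquid nitrogen. Pools can lose expression with passage, so I'll bank plenty now and thaw one vial next week to check recovery.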